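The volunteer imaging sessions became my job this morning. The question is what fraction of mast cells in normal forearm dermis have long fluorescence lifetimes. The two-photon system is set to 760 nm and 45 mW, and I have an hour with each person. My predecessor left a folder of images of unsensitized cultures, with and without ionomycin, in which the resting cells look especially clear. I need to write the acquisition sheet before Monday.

Which cells will be hardest to see? The folder would suggest the short-lifetime ones, but skin turns that order around. There, long-lifetime cells are dimmer by a factor of roughly 2.5 to 3, and each one I overlook lowers the very fraction I'm measuring.

Monday therefore starts with a pilot, 80–120 µm down beside capillary loops. I'll look in collagen gaps for faint, round, granular cells about 10 µm wide. Two-exponential fits will give me τm = (a1τ1 + a2τ2)/(a1 + a2), with starting groups above 1,000 ps and below 800 ps, compared at equal depths.

Then I'll scale the pilot time by required photons over the long group's binned counts, leaving power fixed within our safety limit. If those cells supply a third of what my fit needs, I triple the time and accept fewer fields. The detection cutoff must admit them too.

I'll reserve ten minutes for longer rescans with a lower cutoff. A rising long-lifetime fraction would mean I'm still undercounting. My report will say "long-lifetime," because "resting" is unproven in tissue.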